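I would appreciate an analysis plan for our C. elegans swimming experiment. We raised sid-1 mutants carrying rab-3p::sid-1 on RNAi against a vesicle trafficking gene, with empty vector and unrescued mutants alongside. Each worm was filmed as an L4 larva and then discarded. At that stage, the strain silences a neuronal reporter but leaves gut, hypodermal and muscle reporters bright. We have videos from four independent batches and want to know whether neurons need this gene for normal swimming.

You can use the standard comparison and read a specific effect as neuronal. Trouble with rab-3 arises in aging experiments, because its transgenes can begin expressing in the intestine from about day 5 of adulthood. A lifespan effect in this strain could then come from neurons, gut or both. Your worms were filmed as L4 larvae, when your reporters show confined silencing, and expression that starts days later cannot affect those videos.

Proceed as follows.

1. Code the files so that the scorer knows neither the strain nor the RNAi treatment. Decide beforehand how to handle injured worms or those that leave the frame.
2. Confirm from the videos that the groups were at the same larval stage, since a developmental delay could change swimming.
3. Count body bends over the same interval for every worm, after the same settling time in liquid. Convert the counts to bends per minute.
4. Within each batch, subtract the empty vector mean from the target RNAi mean. Do this separately for the rescued strain and the unrescued mutant.
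5. Subtract the unrescued difference from the rescued difference. This gives the effect that depends on restored RNAi uptake. Report its average across the four batches with a confidence interval, treating batches as the replicates.
6. Check that the unrescued difference is close to zero. Also confirm that the clone has the right insert, and repeat any positive result with a nonoverlapping clone to guard against off-target silencing.

If swimming falls only in the rescued strain, report that the gene is required in neurons for normal larval swimming. If it does not fall, verify target knockdown before calling the gene dispensable, because neuronal RNAi can be incomplete. This conclusion needs no imaging of aged adults and no separate intestinal knockdown.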